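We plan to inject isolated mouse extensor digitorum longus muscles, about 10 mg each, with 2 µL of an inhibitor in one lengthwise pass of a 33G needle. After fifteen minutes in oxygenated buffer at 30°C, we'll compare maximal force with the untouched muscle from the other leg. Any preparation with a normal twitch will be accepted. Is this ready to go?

Best answer: Only one side of your comparison gets a hole in it. In anything built from long strands, damage may depend on how many strands a track crosses, however slender the tool. Your needle could cross many fibers, and the resulting weakness would be credited to the inhibitor.

In the same muscle from rats, two lengthwise 30G passes cut maximal specific force by roughly 30%, probably for that reason. Dry needling is enough, and 20 µL of saline adds no measurable harm. Your muscle, needle and pass count differ, so for you this is a suspicion to check.

First run untouched, needle-only and vehicle muscles with equal handling times. Use fully fused tetani, including 150–200 Hz, because a normal twitch can conceal the rat deficit. If needle-only muscles are weak, try a shorter track. Either way, give the opposite leg's muscle vehicle along an identical path, and use it as your control.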